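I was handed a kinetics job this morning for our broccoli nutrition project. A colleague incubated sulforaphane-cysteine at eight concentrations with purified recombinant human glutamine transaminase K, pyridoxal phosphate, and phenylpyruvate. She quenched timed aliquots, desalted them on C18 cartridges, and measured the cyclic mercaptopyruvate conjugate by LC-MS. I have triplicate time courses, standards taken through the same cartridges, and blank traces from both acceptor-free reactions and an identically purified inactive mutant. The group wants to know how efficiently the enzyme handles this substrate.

Can I count this product as transamination? With feces or a tissue extract, I would hesitate. An unknown activity might oxidize the conjugate to an imine, giving a cyclic 4-amino analogue that keeps the cysteine nitrogen and turns into my analyte on the cartridge. I would then need fresh crude injections and a nitrogen label before naming an enzyme class.

These tubes, though, contain one purified aminotransferase, and nothing forms without its working active site or its keto acid acceptor. There is no unidentified oxidizing activity to account for the product. I can use it as the measure of transamination and do ordinary kinetics.

1. I'll convert peak areas to concentrations with the extracted standards, which account for cartridge losses, and check that the samples lie within the calibrated range.

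2. I'll plot product against time and take the initial linear slope for each replicate, staying below about ten percent substrate consumption. Early points also limit trouble from the conjugate dissociating in buffer.

3. I'll confirm from her notebook that pH, temperature, enzyme concentration, and phenylpyruvate were constant throughout the series.

4. I'll fit v = Vmax[S]/(Km + [S]) by nonlinear regression and inspect the residuals. If rates fall at the highest concentrations, I'll consider substrate inhibition.

5. I'll divide Vmax by the concentration of active sites to get kcat, then calculate kcat/Km with a confidence interval. If the curve never approaches saturation, I'll report only kcat/Km, from the low-concentration slope divided by the active-site concentration.

6. I'll label the constants as apparent, since she used one acceptor concentration, and show both controls beside the curve.

My scheme will show transamination followed by ring closure. The numbers will describe what this enzyme can do in vitro, leaving open how much it contributes in someone eating broccoli. I don't need any new incubations to start.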